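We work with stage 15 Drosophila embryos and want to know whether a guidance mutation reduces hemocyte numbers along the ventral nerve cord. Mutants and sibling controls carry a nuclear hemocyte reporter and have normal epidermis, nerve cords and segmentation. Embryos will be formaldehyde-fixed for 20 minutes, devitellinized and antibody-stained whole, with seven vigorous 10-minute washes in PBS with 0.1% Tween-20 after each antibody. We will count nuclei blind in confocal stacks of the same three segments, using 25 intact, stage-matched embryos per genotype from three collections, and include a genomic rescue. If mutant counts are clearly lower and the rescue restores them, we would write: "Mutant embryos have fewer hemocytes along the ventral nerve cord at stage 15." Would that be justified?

I need to know whether anything other than fewer hemocytes could give a lower count that the rescue restores. The washing catches my eye first, since fourteen vigorous washes add up to 140 minutes of agitation, and hemocytes are not anchored in an epithelium. In a dissected preparation I might worry about losing them. Here they are crosslinked in place inside whole embryos, beneath an epidermis that is normal in the mutants, and only intact embryos are scored. A cell around 10 µm across has no plausible exit.

Next I wonder whether the antibodies get in. The cuticle becomes a serious barrier later, in stages 16 and 17, and the ventral hemocytes lie within a few tens of micrometres of the surface. That is a short distance for both antibodies and confocal imaging. With matched stages and normal overlying tissue, I see no basis for a difference in access between genotypes.

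Could the counting mislead me? I expect tens of cells across three segments, with nuclei a few micrometres wide, so confocal stacks should separate them even where cell bodies touch. A dimmer reporter is conceivable, but antibody detection amplifies the signal and I am counting nuclei, not measuring their brightness. A guidance defect would have to nearly silence the reporter in some cells to erase them, and nothing in that mechanism implies it would.

A general developmental delay or a distorted nerve cord could change how many cells fall within the region. Stage matching, normal anatomy and the use of the same segments address both. If counts vary by about 25% between embryos, 25 embryos give a standard error near 5% per genotype, enough to see a clear reduction. Three collections guard against one odd batch, blinding limits scoring bias, and the rescue addresses background mutations.

Finally, the missing cells might be elsewhere in the embryo, or simply late in arriving. That would matter for a claim about total numbers or mechanism, but the sentence names only one place and one stage, and it remains true either way.

I would go ahead as planned. If mutant counts are clearly lower and the rescue restores them, the sentence is justified as written.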